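It is tempting to assign every NMR peak in a neuromelanin extract to that brain pigment, provided the solvent blank is clean. But little pigment dissolves, and trace compounds carried on the pellet loom large. Their peaks fade on repeated extraction.

Likewise, RNA found with purified virus shells looks like their contents, especially if it withstands digestive enzymes. Yet cellular RNA comes through the same procedure without any shells. Each method gives a structure credit for its surroundings, and a reagent blank exposes neither error.

**Exercise**

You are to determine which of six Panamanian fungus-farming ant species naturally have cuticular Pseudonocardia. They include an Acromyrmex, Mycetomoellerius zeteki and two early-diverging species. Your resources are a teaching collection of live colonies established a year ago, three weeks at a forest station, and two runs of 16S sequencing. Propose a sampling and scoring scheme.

**Solution**

A sequence, like a spectral peak, doesn't say how its source entered the sample. Gut bacteria accompany an ant's cuticle as cellular RNA accompanies shells. Bacteria acquired in the teaching collection arrive on the specimen, like the pellet's compounds, and so escape the blanks. Both would exaggerate the number of hosts. Living colonists need not wash out, however, so excluding them takes field material.

Captive M. zeteki can bear cuticular Pseudonocardia that wild workers lack, even though Acromyrmex retains native strains. Early-diverging species carry gut populations that a 97% 16S match cannot distinguish from cuticular ones.

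At the station, preserve newly emerged workers and foragers as you collect them, from several colonies per species. Sequence dissected propleural plates and guts separately, without culturing. Score presence for consistently positive field plates, and absence for adequately sampled negative ones, whatever the captives show. Where you have only captive or whole-ant data, score unknown.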